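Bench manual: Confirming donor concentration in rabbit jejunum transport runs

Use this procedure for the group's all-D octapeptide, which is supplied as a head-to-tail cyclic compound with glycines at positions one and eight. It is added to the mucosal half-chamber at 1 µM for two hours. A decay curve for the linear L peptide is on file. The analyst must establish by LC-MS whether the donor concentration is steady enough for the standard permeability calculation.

An all-D chain can be short-lived when it ends in free glycine, which is achiral and still open to mucosal peptidases. Such chains may last only about twice as long as their L forms. In this compound the two glycines are bonded to each other, leaving no ends to trim. Follow the normal procedure.

1. Plan for most of the dose to persist. The linear peptide's curve does not predict the ring's survival.
2. Prepare matrix-matched standards from 0.1 to 1.5 µM, because donor readings should lie near the dose. Receiver samples need their own lower range.
3. Collect donor aliquots at 0, 60 and 120 minutes, and quench them like the standards so that dilution cancels out.
4. Include a tissue-free chamber, since even stable peptides can adsorb to surfaces.
5. Check final recovery on the first run, because laboratories have had mixed experience with D-peptide stability. If the donor stays within about 10% of its initial level, treat it as constant. Otherwise, trace the loss before calculating permeability.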